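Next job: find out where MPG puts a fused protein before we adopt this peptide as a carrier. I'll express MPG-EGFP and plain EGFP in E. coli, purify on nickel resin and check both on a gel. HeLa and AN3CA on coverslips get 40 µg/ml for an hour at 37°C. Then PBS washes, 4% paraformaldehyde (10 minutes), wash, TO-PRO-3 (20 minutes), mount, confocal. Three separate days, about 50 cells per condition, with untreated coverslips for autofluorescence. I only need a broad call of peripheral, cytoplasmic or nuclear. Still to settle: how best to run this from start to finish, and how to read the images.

The dose is roughly 1.3 µM of a 30 kDa protein. MPG is cationic and amphipathic, so surface binding followed by endocytosis is likely within the hour.

Could fixation move the protein enough to change the call? That would require it to cross damaged membranes and settle elsewhere before being immobilized. This is chiefly a risk with methanol or acetone, or with small, mobile peptides. Here, a folded protein with many lysines is cross-linked by paraformaldehyde, with no solvent or detergent step. Wholesale movement between compartments is unlikely, so the fixation suits a call this broad.

Confirm that both proteins are intact, exchange them out of imidazole, and check that their fluorescence per mole is similar. Treat subconfluent coverslips side by side in the same medium, wash thoroughly, fix immediately, stain, mount and image promptly. Collect z-stacks with sequential channels and identical settings, choosing fields by TO-PRO-3 and taking cell outlines from transmitted light. Set background from untreated cells and carrier-independent uptake from plain EGFP. Score coded images and summarize each line by day.

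Run the protocol as planned and read sections through the middle of the nucleus. A rim at the cell edge is peripheral, signal between the edge and the nucleus is cytoplasmic, and signal within the nuclear outline is nuclear. The likeliest result is cytoplasmic puncta consistent with endosomes, some peripheral signal and little in the nucleus, with plain EGFP near background.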